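A yeast geneticist would naturally assume that a normally growing strain has little DNA damage. Yet when chromosome ends are poorly protected, a minority of cells can carry long, easily mutated stretches of single-stranded DNA and supply most mutations nearby. Growth misses them because it reflects the majority. Any population reading can conceal a subgroup in a very different state.

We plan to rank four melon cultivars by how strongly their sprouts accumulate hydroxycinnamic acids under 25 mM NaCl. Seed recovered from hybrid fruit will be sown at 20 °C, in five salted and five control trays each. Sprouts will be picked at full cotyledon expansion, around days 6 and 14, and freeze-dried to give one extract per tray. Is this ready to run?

Each extract merges individuals that develop at different speeds, and a response confined to some of them shrinks when averaged with the rest.

| Yeast | Melon |
|---|---|
| Culture growth | Tray concentration |
| Typical and damaged cells | Early and late sprouts |
| Healthy appearance | Matching cotyledons |
| Damage overlooked | Responsive cultivar overlooked |

The table cannot predict the chemistry. On limited evidence, late melon sprouts can hold about four times the hydroxycinnamic acids of early ones. A cultivar could therefore also climb the ranking merely because salt delays more of its seedlings.

The plan needs changing, because sprouts reaching one stage a week apart can differ more than salt treatments do, and can respond differently. Germinate about 200 seeds per lot to set harvest windows, and sow enough for 0.1 g of dry tissue from each tray's smaller cohort. Count, weigh and extract the cohorts separately. Fit salt, cohort, cultivar and their interactions, with tray as a random effect, and rank the cultivars within each cohort.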